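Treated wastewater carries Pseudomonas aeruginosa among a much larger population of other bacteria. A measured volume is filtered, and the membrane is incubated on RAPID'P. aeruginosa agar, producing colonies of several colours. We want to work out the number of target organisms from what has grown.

True colonies are mostly brown-tinged, and purely blue or green ones are mostly impostors, so begin with all N blue, green, brown or mixed colonies.

Write N = T + M + R, where T counts true colonies, M counts impostors that grow only on the membrane, and R counts the remaining impostors.

Restreaking directly on the same agar (41.5 °C, 21 ± 3 hours) removes M, roughly N/4, while preserving nearly all T. With T near 2N/3, purity rises to (2/3)/(3/4), about nine tenths. Therefore, count the streaks regrowing in target colours.

These fractions are provisional, so check them by identifying your own colonies.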